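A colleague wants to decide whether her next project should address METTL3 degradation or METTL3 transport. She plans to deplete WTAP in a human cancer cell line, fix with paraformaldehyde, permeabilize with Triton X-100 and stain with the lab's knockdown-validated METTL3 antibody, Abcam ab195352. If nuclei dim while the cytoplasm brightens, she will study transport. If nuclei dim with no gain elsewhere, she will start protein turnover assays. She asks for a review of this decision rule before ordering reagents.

Compartment intensities arise from antibody binding inside fixed cells, so they report only the protein that the antibody can detect there. In cultured cells, ab195352 stains nuclear METTL3 but picks up little of the cytoplasmic protein, including the pool that builds up after WTAP depletion. Its knockdown validation establishes specificity without establishing that it sees every pool.

Her rule would therefore let relocation pass for degradation. Protein moving out of the nucleus would seem to vanish, and she could spend months explaining that apparent loss. The review recommends these changes.

First, and above all, she should image with Proteintech 15073-1-AP at 1:100. It gives comparable nuclear staining and also detects the cytoplasmic protein on which her decision turns.

Second, she should stain control and METTL3-depleted cells from her line, accepting cytoplasmic signal only if depletion reduces it.

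Third, she should blot nuclear and cytoplasmic fractions with and without WTAP depletion, using compartment markers to check purity. Her ab195352 is useful here, because it detects both pools on a membrane. A clear band from clean cytoplasm overrules a blank image. Whole-cell lysate on the same gel will show whether total METTL3 also falls.

Fourth, if the line can be transfected, she should confirm the distribution with Myc-tagged METTL3 and anti-Myc staining. Should she need a positive control for cytoplasmic staining, she can give MDA-MB-231 cells 5 mM aspirin plus 3 mM nicotinamide for 24 hours.

A cytoplasmic gain in both images and fractions would support the transport project, while a fall in total protein would justify turnover assays. She should order 15073-1-AP now and choose her project from those measurements.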